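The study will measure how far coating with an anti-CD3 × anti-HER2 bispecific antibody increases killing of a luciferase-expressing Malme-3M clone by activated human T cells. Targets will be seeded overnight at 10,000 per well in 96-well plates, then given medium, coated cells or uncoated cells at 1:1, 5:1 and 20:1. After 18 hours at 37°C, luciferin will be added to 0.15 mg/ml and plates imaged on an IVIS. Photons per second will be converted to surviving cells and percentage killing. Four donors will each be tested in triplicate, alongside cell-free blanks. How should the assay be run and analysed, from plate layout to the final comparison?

My first question is whether light will track surviving cells. Luciferin at 0.15 mg/ml is roughly 0.5 mM, ample for 10,000 targets, and T cells make no luciferase. Dead cells lose ATP, and released enzyme contributes little in medium. Camera saturation is avoidable by shortening exposure, while even 95% killing leaves about 500 cells, normally well above background for a useful clone. I don't expect nonlinearity to distort the result, and a dilution series will confirm the range.

I also wonder whether 200,000 activated T cells could dim the targets by exhausting the medium, or kill them without antibody. In 200 µl for 18 hours, depletion should be modest. Background killing may be appreciable at 20:1, but uncoated cells at the same ratio measure it.

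I would use black-walled plates, with one donor per plate and liquid-filled perimeter wells. Each plate gets triplicates of coated and uncoated cells at all three ratios, six target-only wells, cell-free blanks and a twofold target series from 20,000 to about 150 cells. I would intersperse treatments, wash both T-cell preparations identically and equalise volumes. After adding luciferin without washing, I would image at a fixed time, around ten minutes, at constant temperature, using unsaturated exposures and identical regions of interest.

For analysis, I would subtract the blank and calculate percentage killing as 100 × (1 − treated signal/target-only signal) within each plate. Any cell numbers read from the series are seeded-cell equivalents, since the standards also grow. I would then average triplicates and calculate coated minus uncoated killing for each donor at each ratio, reporting the mean difference and confidence interval from a paired analysis with four donors as the sample size. The assay should work as planned, with coating increasing killing and the lower ratios showing the gain best if 20:1 approaches complete killing.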